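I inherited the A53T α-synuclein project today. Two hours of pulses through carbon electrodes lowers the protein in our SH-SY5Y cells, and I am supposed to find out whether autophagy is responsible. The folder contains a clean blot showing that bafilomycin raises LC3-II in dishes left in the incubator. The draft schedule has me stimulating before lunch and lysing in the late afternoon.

What would I conclude if synuclein still dropped in bafilomycin? Very little, unless I knew the block held with the electrodes running. Stimulation can push LC3-II most of the way back to baseline despite the drug, and that incubator blot could never reveal it. The evidence is slim, so I need to look in our own cells.

I'll set up sham and pulsed dishes, each with vehicle or 40 nM bafilomycin for six hours, and pulse during the final two without changing medium. The afternoon wait has to go, because LC3-II might climb back and reassure me falsely. I'll lyse everything at switch-off.

After correcting for loading, I want to see a clear drug-induced rise in sham LC3-II. Then I'll divide the rise over vehicle in pulsed dishes by the rise in sham dishes. If repeats put that near one, persistent synuclein loss argues against autophagy. If they put it far lower, I can't claim independence, and my next jobs are checking cell survival and lysosomal acidity.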